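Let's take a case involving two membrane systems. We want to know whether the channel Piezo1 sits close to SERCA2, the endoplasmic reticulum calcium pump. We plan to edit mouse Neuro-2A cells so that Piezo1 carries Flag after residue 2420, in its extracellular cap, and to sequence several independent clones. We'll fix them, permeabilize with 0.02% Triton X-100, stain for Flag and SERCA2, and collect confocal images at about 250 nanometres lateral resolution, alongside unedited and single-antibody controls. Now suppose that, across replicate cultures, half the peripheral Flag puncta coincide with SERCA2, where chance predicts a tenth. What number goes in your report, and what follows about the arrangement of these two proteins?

We start by comparing what we see with what chance would give. Half the peripheral puncta coincide with SERCA2 against an expected tenth, which is a fivefold enrichment, or an excess of 40 percentage points. The unedited cells tell us whether the Flag signal is specific, and the single-antibody controls check for bleed-through.

We might wonder whether the tag has changed the protein we are trying to locate. A change in gating alone would matter little, since we are measuring position. To manufacture this overlap, the tag would have to misfold Piezo1 badly enough to strand it in the endoplasmic reticulum alongside SERCA2. But Flag is only eight hydrophilic residues, placed in an extracellular domain outside the membrane-spanning helices, and editing the native gene avoids the backlog that overexpression can cause. Substantial retention would also tend to give a reticular and perinuclear stain, whereas we are scoring discrete peripheral puncta, the usual appearance of Piezo1. That makes the tag an unlikely explanation, and we can take the overlap at face value.

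Next we ask what coincidence means at this scale. Our resolution is about 250 nanometres laterally and poorer in depth. A Piezo1 trimer is roughly 20 nanometres across, and the gap where the endoplasmic reticulum approaches the plasma membrane is roughly 10 to 30 nanometres. Proteins touching across that gap, sharing one membrane, or lying 100 nanometres apart would all look coincident.

So we report 50% coincidence against 10% expected, a fivefold enrichment, with the variation across clones and cultures. We conclude that peripheral Piezo1 lies preferentially within a few hundred nanometres of SERCA2-containing endoplasmic reticulum. The two share a neighbourhood, with their molecular spacing and any direct contact left unresolved.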